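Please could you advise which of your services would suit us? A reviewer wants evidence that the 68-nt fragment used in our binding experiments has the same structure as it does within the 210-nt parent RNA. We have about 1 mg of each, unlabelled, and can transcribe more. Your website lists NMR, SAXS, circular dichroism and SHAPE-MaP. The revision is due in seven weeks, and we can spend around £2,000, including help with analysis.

I would use SHAPE-MaP on both RNAs. It compares the same nucleotides in the fragment and parent, needs only picomoles per reaction, and is the best prospect for your budget. Please confirm the price, including analysis, when booking, and request results by week five.

- Send about 10 µg of each RNA, with the sequences, a denaturing gel image and your folding protocol.
- Request two or three independent replicates in your binding buffer, with untreated controls.
- Primers hide roughly 20 nucleotides at each end, so transcribe the fragment with flanking structure cassettes and check that it still binds. Adapter ligation after probing is an alternative if you need the exact 68-mer.

For the reviewer, overlay the reactivity profiles and show the derived secondary structures. Agreement approaching that between replicates supports a shared secondary structure, and small differences at the cut ends are normal.

Imino NMR is the best follow-up if particular base pairs remain in doubt. You have enough fragment for a 1D spectrum, but the parent would be crowded and probably require more material. SAXS and circular dichroism cannot readily distinguish the fragment's fold within the parent.

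Meanwhile, measure binding to the parent in your existing assay, since a similar affinity would strengthen your reply at little cost.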